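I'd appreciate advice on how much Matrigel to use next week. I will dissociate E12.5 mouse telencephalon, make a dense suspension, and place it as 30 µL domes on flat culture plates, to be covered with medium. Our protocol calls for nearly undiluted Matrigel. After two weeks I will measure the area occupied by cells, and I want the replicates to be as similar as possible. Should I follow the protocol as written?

Yes, follow it. The case for cutting back on Matrigel arises when dense embryonic mouse forebrain cells are grafted into small, fresh cavities in adult mouse cortex. There, 1 part Matrigel to 4 parts medium gives more consistent sizes than 1:2 or 1:3, which often leave gaps against the host, although labs differ and each should confirm it locally.

Your cells will sit in domes on a flat plate. There is no host wall to make contact with, and the gel must hold its own shape under medium for two weeks. The ordinary protein concentration guidance for a firm gel applies.

Look up your lot's protein concentration and multiply it by the fraction of the final suspension that is Matrigel. Confirm that this meets the supplier's recommendation for domes. Thaw on ice, remove as much liquid from the pellet as you can, and resuspend with chilled tips, avoiding bubbles. Dispense onto a warm plate, let the domes set at 37°C, and add warm medium gently down the side. Go ahead with the nearly undiluted Matrigel.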